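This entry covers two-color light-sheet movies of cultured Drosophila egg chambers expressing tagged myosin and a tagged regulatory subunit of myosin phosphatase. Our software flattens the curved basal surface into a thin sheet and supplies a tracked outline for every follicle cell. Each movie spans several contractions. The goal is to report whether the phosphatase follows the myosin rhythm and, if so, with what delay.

1. Register each cell on its centroid and average myosin over time, to reveal where pulses recur.
2. Fit a small square inside the half-maximum contour of the brightest medial myosin patch, clear of junctions. This step matters most. Phosphatase shifts toward that patch while its basal total barely changes, so the supplied outline cancels gains against losses.
3. Hold the square fixed relative to the cell, because picking bright pixels in every frame can create correlations.
4. Extract both channels from the square and the full outline. Correct bleaching and divide each trace by its mean, so that amplitudes are comparable.
5. Compare the two scales. A local rhythm with a flat total suggests redistribution, whereas a rhythm in both suggests net recruitment.
6. Find the lag τ that maximizes corr[myosin(t), phosphatase(t + τ)] in the square. A positive lag means phosphatase trails.
7. Try several sizes in a few cells, since no optimum is established, and adopt the smallest giving a stable delay.
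8. Repeat with an inert fluorophore, because contraction and focus shifts also change brightness.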